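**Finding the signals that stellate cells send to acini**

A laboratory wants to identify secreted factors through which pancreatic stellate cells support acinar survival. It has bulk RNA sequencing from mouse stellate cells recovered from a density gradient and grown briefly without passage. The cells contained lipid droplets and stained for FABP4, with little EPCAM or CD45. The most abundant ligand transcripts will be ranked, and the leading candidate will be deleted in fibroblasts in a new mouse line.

Before ranking ligands, inspect Msln and Upk1b. Substantial expression indicates mesothelium, which can make up roughly a third of a preparation that passes these checks. The leading ligand might therefore come from cells the deletion would miss. Evidence for that fraction is limited, so measure it by co-staining an aliquot for GPM6A (mesothelium) and SCA1 (fibroblasts), counting against all nuclei. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells. Confirm by qPCR that Msln and Upk1b fall while Dpt persists, and pursue only ligands that the sorted cells still express.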